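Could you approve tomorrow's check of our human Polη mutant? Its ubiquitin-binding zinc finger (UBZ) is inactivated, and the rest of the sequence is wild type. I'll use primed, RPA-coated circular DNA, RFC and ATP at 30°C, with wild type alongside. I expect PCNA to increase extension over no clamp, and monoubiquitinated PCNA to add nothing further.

People often worry about PCNA sliding off, but your circle has no ends. The closer concern is that you are disabling a contact with a partner that stays on the substrate, where it could become an obstacle. That happens when Polη loses all three PCNA-interacting (PIP) boxes: both clamps reduce extension, probably by obstructing the primer end, and even an intact UBZ cannot rescue it.

That inhibition requires loss of the internal boxes, PIP1 and PIP3, and your protein keeps both. Only the extra benefit of ubiquitin should disappear.

Go ahead as planned. Divide each clamp lane's extended fraction by the no-clamp value, and expect two similar ratios above one for the mutant, with a further rise on ubiquitination for wild type.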